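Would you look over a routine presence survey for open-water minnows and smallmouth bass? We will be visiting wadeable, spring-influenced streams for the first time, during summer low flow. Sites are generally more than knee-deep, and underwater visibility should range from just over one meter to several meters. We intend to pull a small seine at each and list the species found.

Your visibility exceeds a meter everywhere, which makes these sites suitable for snorkeling. In such streams, it typically detects your target fish two to three times as often as a small seine, so netting alone would leave more false blanks.

Murkier sites reduce detection for the net as well as the swimmer. Snorkeling may still come out ahead near 1 m, though that is poorly established.

Confirm visibility with a horizontal Secchi reading, then snorkel slowly upstream wherever it tops 1 m. On this first survey, also seine some sites, giving priority to the murkiest.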